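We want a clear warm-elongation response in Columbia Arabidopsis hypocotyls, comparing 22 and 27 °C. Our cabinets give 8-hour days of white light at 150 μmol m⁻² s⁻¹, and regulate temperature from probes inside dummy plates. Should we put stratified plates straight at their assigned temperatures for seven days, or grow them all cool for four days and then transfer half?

Lamp heating might concern people, but your cabinets already control temperature inside the plates.

You will be reading one signal through growth that a second signal also regulates, and a strong background signal can leave little response to see. With hypocotyls, bright light nearly abolishes the warm response of seedlings treated from germination, which is why some protocols dim to about 10 or begin with four cool days.

That problem belongs to continuous light and long days, however. Intensity and schedule have to be judged alongside day length, and your seedlings get sixteen hours of darkness. In those short days, wild type can respond strongly from germination at 150, reaching about three times the cool length.

Take the first route and save yourself the transfer. Put the plates directly at 22 and 27 °C, leave the lamps alone, and measure on day seven, with the usual 30 or more seedlings per group and three biological replicates.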